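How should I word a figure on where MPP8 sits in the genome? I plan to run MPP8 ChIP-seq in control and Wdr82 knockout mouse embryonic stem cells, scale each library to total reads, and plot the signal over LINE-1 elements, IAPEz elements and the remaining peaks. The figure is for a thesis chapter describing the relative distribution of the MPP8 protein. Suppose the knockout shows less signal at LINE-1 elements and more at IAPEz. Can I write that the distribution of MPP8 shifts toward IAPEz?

Yes, you can. ChIP reports the protein your antibody targets, whichever complex carries it, and that protein is the subject of your chapter.

Trouble arises when MPP8 is used as a stand-in for the HUSH complex. In mouse embryonic stem cells without WDR82, MPP8 signal scaled to total reads goes up at HUSH-bound IAPEz elements while TASOR, a defining HUSH subunit, goes down. Someone reading MPP8 as HUSH would announce a gain where the complex is being lost. A claim about HUSH at LTRs or TRIM28-bound sites therefore needs TASOR measured in both conditions.

Your sentence concerns only the relative distribution of MPP8, so your design supports it as it stands. Process both genotypes identically, scale to total reads, and plot each repeat class separately as planned. Keep the word "relative", because without a calibration such as a spike-in, a larger share of reads need not mean more bound protein.

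Label the axis as MPP8 signal, and write that relative MPP8 signal shifts from LINE-1 elements toward IAPEz in the knockout.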